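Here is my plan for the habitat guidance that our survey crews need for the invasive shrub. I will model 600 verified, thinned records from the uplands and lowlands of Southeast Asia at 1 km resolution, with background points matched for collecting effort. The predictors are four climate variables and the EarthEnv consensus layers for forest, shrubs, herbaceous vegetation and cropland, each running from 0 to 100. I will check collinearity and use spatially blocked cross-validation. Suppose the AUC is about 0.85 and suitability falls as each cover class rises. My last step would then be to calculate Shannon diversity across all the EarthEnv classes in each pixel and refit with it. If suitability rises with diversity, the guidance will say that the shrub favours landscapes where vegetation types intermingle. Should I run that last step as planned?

Your thinning, effort-matched background and blocked validation deal reasonably with clustered collecting and inflated performance, so I would accept an AUC of 0.85 as useful discrimination. It cannot tell you what a predictor means on the ground, though, and your crews will be acting on that meaning.

Look at how suitability falls with every cover class. The classes share a fixed total, so when all of yours are low, something else must be high, such as built land, bare ground or water. Your shrub might simply favour settlements or riverbanks. Shannon diversity across all classes would include those surfaces, and could rise without any additional mixing of vegetation. Restricting the index to vegetation would be an easy repair if the percentages were measured cover.

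However, EarthEnv builds them by combining several land-cover products, weighted by their accuracy. The values therefore carry disagreement between maps as well as real mixture. A uniform stand of regrowth that one product calls forest, another shrubs and another cropland can receive much the same values as a true patchwork of all three. In Southeast Asia, plantations, fallows and secondary scrub are just the kinds of cover that are hard to classify, and they are also plausible habitat for an invader.

Follow that into your refit. A shrub favouring uniform but ambiguous vegetation would be less likely wherever any one class scored highly, and more likely wherever diversity was high. The second result would look like confirmation of the first while largely restating it. Neither collinearity checks nor spatial blocking would expose the mistake, because the association could predict perfectly well. Your crews would be sent to vegetation boundaries and might pass the infested stands.

I would change the last step. Calculate vegetation diversity within each kilometre from a single validated map at 10 to 30 m resolution, and refit with built, bare and water cover accounted for. Your shrub may really favour mosaics, but I am confident that the planned index could not establish it.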